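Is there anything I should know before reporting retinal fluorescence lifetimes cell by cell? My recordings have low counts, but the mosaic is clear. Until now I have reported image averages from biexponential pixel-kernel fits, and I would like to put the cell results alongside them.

Sum each cell's raw histograms and fit two exponentials by maximum likelihood, requiring at least 300 photons. Expect longer mean lifetimes than kernels give, possibly because pooling reveals the slow tail. The offset can depend on counts and estimator, and labs' findings are mixed, so measure it by running both analyses on identical recordings. Never mix methods across groups.

Individual fit components still repeat poorly. Compare cells using phasor coordinates, the photon-weighted averages of cos(ωt) and sin(ωt), where t is arrival time and ω is 2π times the repetition rate.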